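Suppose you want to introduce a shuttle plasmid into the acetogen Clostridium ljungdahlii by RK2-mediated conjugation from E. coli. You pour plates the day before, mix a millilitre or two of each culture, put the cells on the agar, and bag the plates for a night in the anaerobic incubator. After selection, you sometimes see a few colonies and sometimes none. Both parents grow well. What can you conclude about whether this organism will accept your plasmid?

Calling the plasmid unsuitable would blame the construct for a mating that was too wet and too small. Water on the plate strongly reduces transfer, probably because the cells are held together only once the agar has absorbed the liquid around them. Even in good conditions, expect only a couple of successes per million recipients.

So prepare rich, antibiotic-free 1.5% agar well ahead. Age it for two weeks, or keep it inverted and unsealed at 37 °C for one to two days, and make it anaerobic. A few minutes in the hood is unlikely to do the job.

Next, harvest about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. Wash the donor in anaerobic medium and combine both pellets in roughly 100 µL altogether. Spread this, leave the bag off, and let it dry completely during 12–20 anaerobic hours at 37 °C before selecting.

The evidence for drying is narrow, so measure your own gain by splitting one mixture between fresh and dried plates.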